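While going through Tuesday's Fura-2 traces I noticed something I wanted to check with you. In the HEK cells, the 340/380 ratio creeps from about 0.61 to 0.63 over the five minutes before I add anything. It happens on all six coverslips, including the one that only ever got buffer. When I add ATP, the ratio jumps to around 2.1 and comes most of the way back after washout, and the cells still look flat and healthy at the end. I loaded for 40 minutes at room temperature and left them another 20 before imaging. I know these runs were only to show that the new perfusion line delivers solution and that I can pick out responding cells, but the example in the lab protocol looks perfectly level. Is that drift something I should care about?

No, that drift is fine. A change of 0.02 is only about 1% of your ATP response, and the recovery after washout and healthy appearance are what you want to see. Small, consistent creep is common with Fura-2, often from slight bleaching or dye leakage, and your loading conditions are sensible.

Your runs show that the line delivers solution and that you can pick out responders, so carry on with the same protocol. When you come to quantify responses, just use the 30 to 60 seconds before each addition as that cell's baseline.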